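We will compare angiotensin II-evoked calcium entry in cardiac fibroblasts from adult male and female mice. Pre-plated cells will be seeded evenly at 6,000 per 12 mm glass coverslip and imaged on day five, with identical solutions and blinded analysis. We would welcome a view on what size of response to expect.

Review: The recording is carefully controlled, but I question the conditions leading up to it, since living things retain the effects of how they were kept. Mice housed alone before watching others undergo fear conditioning can later learn that fear less well, although nobody knows why.

Your cells' housing amounts to about 50 per mm². Sparse cardiac fibroblasts undergo their own unexplained change, becoming myofibroblast-like by about day five. Expect reduced release and little or no measurable entry, which could conceal any real sex difference.

Please raise local density above about 300 cells/mm², even though outlining cells will be harder. Seed 10,000 in a 10 µL drop, protect it from drying, and top up after one to two hours. Then image well inside the patch, at matched densities for both sexes.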